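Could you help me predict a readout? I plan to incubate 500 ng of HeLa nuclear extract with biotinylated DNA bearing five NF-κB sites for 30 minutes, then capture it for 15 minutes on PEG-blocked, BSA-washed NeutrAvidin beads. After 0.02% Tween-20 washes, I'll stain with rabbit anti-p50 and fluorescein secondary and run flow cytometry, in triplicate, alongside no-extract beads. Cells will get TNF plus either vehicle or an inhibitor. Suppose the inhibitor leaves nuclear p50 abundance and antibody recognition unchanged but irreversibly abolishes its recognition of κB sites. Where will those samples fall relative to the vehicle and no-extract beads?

I'm asking what could keep p50 on a bead once it cannot recognise κB sites. The DNA also offers a charged backbone and free ends, and no competitor DNA is listed. However, nonspecific binding is much weaker and uses largely the same protein surface, while other extract proteins compete for that DNA. It would have to rival five high-affinity sites through washing and staining to hide the inhibition, which seems unlikely.

Next I wonder whether the beads themselves collect p50. NeutrAvidin is deglycosylated and nearly neutral, PEG and BSA cover sticky surfaces, and 500 ng is little extract. Tween at 0.02% further discourages adsorption without stripping specific complexes or biotin. Direct antibody sticking and bead autofluorescence also appear in the no-extract control, so they set the shared floor.

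Finally, extraction, incubation and washing all dilute the inhibitor. That could restore binding after a reversible drug, but this effect is irreversible, and the antibody cannot recruit p50 that has already washed away.

I expect the inhibitor samples to fall well below TNF plus vehicle and close to the no-extract beads, perhaps slightly above them from residual nonspecific retention. Unchanged nuclear abundance won't preserve the signal, because the cytometer sees only bead-bound p50.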